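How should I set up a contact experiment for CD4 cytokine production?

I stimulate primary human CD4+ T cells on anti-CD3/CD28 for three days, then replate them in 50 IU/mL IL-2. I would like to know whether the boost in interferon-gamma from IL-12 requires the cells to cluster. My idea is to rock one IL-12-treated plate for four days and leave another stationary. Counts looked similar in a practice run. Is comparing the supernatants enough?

Best answer: No, because your rocked cells will probably be less activated. Gentle agitation can lower surface CD25 and ICAM-1 after stimulation, even at your IL-2 dose, and matching counts do not exclude that. Since interferon-gamma also tracks activation, your comparison could give contact too much credit. Measuring that baseline in cells without IL-12 is the priority.

1. Stimulate each donor's cells in a single pool, then distribute equal volumes and densities into identical plates. If rocking needs wider wells, add stationary wells of that width, because geometry alone can alter contact.

2. Run wells with and without IL-12 both on and off the rocker. Rocked cells can still respond, but a stationary reference may conceal it.

3. Stain CD25 and ICAM-1 at replating, around 48 hours and on day four. Save the intensity of all live single cells as well as the positive fraction, since dimmer cells may never leave the positive gate.

4. Using wells without IL-12, work out d = log2(rocked intensity / stationary intensity) for every donor and marker. Expect d to be below zero. There is no accepted effect size, so base donor numbers on a pilot's mean and spread, and label any advance sketch of the gap as schematic.

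5. Work out log2(with IL-12 / without IL-12) for the markers and interferon-gamma, separately for each motion condition. Compare those responses within donors.

6. Image the wells and use a viability dye to make sure that rocking reduced clusters without killing cells.

7. If the markers drop, write up the cytokine difference as reflecting agitation, contact and activation together. To probe contact by another route, block LFA-1 in stationary wells alongside an isotype control.

This prediction rests on little evidence, and experience differs among labs. The drop may be smaller with matched plates or an orbital shaker, so use your pilot to see whether it happens in your hands.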